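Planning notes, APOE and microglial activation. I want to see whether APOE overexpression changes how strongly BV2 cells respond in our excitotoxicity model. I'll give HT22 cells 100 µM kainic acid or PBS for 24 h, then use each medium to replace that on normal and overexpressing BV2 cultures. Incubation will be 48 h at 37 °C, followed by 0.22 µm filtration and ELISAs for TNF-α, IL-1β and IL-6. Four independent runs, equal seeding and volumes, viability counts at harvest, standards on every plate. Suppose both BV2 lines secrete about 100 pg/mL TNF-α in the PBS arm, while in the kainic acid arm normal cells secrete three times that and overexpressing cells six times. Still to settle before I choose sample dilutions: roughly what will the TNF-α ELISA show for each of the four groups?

The ELISA measures all the TNF-α in the filtered medium, so the question is whether anything adds to or subtracts from the stated BV2 secretion enough to change the dilutions.

One possible addition is cytokine released by HT22 cells and transferred with their medium. This would not necessarily cancel between the PBS and kainic acid arms, since only one contains treated neurons. It would, however, add equally to both BV2 lines within an arm, leaving their absolute difference intact while compressing their ratio. To matter here, it would need to reach many tens to hundreds of pg/mL. HT22 cells are a neuronal line and are expected to be a weak source of TNF-α compared with microglia, so the contribution is probably small. An aliquot of each conditioned medium incubated without BV2 cells would measure it.

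Residual kainic acid also travels with the medium, and the PBS arm does not control for any direct action on BV2 cells. That affects whether the response can be attributed to neuronal injury, but any such action is already included in the supposed secretion. Kainic acid at 100 µM is unlikely to disturb a sandwich ELISA.

Filtration is a possible source of loss, because the samples pass through a membrane and the standards do not. With serum-containing medium and a low-binding PES or PVDF filter, competing protein should keep that loss modest, well short of the severalfold change needed to upset the plan.

The ELISA should therefore show roughly 100 pg/mL for both lines in the PBS arm, 300 pg/mL for normal cells in the kainic acid arm and 600 pg/mL for overexpressing cells in that arm. A twofold dilution throughout would give about 50, 50, 150 and 300 pg/mL in the wells, within a typical kit range of roughly 15–1,000 pg/mL.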